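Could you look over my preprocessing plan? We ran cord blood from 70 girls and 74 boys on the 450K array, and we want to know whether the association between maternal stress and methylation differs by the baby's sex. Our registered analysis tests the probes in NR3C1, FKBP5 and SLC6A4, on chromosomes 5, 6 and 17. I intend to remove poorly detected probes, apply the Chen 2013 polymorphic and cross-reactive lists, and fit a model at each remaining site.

Your plan is sound, and you can filter in the usual way.

The Chen polymorphic list causes trouble when an analysis includes X or Y probes. It has no entries on either chromosome, so those probes pass through unscreened even though the total number removed looks convincing. Such a project needs a count of the list's entries by chromosome and a recent annotation that demonstrably includes the X.

Your three genes are on chromosomes 5, 6 and 17, which the list does cover. Comparing girls with boys makes sex a variable in your model, but every probe you test is still autosomal.

Go ahead and filter on detection p-values and bead counts with all the babies together, since both sexes carry these targets. Apply the polymorphic list at your chosen allele frequency threshold. Then apply the cross-reactive list, which helps to remove autosomal probes that also bind a sex chromosome. Fit stress, sex and their interaction with your usual covariates, and report the list versions and the number of probes left in each gene.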